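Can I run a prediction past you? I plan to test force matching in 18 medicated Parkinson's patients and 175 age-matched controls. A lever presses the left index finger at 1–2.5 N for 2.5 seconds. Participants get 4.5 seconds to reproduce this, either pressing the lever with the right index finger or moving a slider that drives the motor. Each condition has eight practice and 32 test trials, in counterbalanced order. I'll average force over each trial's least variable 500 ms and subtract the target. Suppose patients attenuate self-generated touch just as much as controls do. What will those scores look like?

When one finger presses on another, the brain predicts the touch and turns down its perceived strength. People therefore press harder than the target to make the two feel equal. Moving a slider breaks that natural link between pressing and being pressed, so the force is felt at roughly its full strength. Your subtraction should give positive scores for direct pressing and much smaller ones for the slider.

Could Parkinson's itself pull the patients' scores away from that pattern? Slowness would matter if they were still building force when the trial ended, because they would then seem to overshoot less. But these are light forces, the patients are medicated and practised, and 4.5 seconds is ample for a single press. Taking the steadiest half-second of the hold lets a slower person settle later without penalty. Tremor mostly oscillates around the intended force, and at roughly 4–6 Hz your window averages over two or three cycles. I'd expect it to add some scatter with little shift in the mean.

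So with equal attenuation, both groups should overshoot by a similar amount when pressing directly, as a rough guess by half a newton to a newton or so, and both should be near zero with the slider. The direct-minus-slider difference should be positive and similar in the two groups, giving a clear effect of condition and little group-by-condition interaction. The patients' mean will have wider error bars, chiefly because there are only 18 of them.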